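A fly biologist would naturally assume that cells left dark by a trusted reporter have no Notch signalling. Gut stem cells prove otherwise. Their signal is real but slight, and it takes a more sensitive reporter than the one that serves for their brighter neighbours.

Yeast researchers meet something similar when a mutant of the protein Chk1 seems to lack its damage-induced phosphate tag. Concentrating the protein and using an antibody against that modification can bring it into view. Both routine methods handle abundance well and mistake scarcity for absence.

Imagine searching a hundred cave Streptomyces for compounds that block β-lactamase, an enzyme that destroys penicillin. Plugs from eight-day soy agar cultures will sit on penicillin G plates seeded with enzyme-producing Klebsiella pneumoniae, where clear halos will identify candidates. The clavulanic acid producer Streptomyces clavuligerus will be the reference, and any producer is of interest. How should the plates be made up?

Whenever unknowns are measured against a champion, conditions that suit the champion may leave the rest at background. The reference is our bright cell or obvious Chk1 signal, and modest cave producers could vanish from the tally. Their partial blockade probably leaves enough enzyme to save the bacteria when penicillin is sparse.

No new detector is needed here. The customary 6 µg/mL can miss activity visible at 60, however impressive the reference halo, so prepare plates at 0, 6 and 60. Evidence for that top dose is limited, and it should be lowered if the bacteria grow unevenly. Check that sterile plugs do nothing, attribute halos without penicillin to antibiotics, and pursue those appearing only at 60 as possible weak inhibitors.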